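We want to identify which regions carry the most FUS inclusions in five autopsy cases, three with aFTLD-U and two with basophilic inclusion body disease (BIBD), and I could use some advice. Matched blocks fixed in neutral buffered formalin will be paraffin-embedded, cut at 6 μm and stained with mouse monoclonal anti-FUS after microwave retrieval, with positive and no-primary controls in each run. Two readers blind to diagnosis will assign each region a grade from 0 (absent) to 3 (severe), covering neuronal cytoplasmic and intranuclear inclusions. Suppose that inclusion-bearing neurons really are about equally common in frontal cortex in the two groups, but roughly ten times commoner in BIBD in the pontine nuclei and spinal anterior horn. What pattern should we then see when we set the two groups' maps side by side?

Anti-FUS staining shows inclusions as dense deposits that stand out from normal, diffuse nuclear staining. A 0–3 grade ranks their abundance in broad steps, so similar frequencies get similar grades, while a tenfold difference usually moves a region by roughly one or two grades.

Could combining cytoplasmic and intranuclear inclusions make a difference in type look like one in burden? That would require one type to inflate grades without more neurons being affected. Here the difference really is in affected neurons. Intranuclear inclusions are also a minority and occur mainly in aFTLD-U, so they would at most narrow the gap slightly.

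The maps should therefore look alike in frontal cortex and separate in the pontine nuclei and anterior horn, with BIBD higher in both, for example grades 2–3 against about 1 in aFTLD-U. BIBD will show substantial pontine and spinal involvement alongside its cortical disease, while aFTLD-U will look relatively weighted towards cortex. Show all five cases individually, since cases within a group may differ by a grade.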